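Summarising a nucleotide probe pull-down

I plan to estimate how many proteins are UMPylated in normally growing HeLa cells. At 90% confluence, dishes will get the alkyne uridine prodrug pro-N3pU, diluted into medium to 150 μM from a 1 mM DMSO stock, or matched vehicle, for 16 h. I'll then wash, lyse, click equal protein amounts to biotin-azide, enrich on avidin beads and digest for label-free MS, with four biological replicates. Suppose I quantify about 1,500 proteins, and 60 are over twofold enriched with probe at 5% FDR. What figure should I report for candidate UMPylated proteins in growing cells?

A prodrug probe has to enter living cells, be unmasked and phosphorylated to the triphosphate, and then be transferred onto proteins by active enzymes. The pull-down therefore reflects whatever state the cells were in during labelling, and that includes the effects of the solvent.

Reaching 150 µM from a 1 mM stock is only a 6.7-fold dilution, so the medium will contain 15% DMSO. HeLa cells generally tolerate about 0.5% overnight, and a few percent already disturbs growth. After 16 h at 15%, expect extensive rounding, membrane damage, detachment and death. Washing will discard many cells, and the lysate will come from the badly stressed remainder.

The matched vehicle does not rescue this, because it only makes both groups equally injured. The 60 proteins may be reproducibly enriched with probe, but damaged cells have altered nucleotide pools and enzyme activities, so normal targets could be lost and abnormal ones gained. Neither equal protein loading nor the FDR threshold corrects for that.

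You should not report a figure for normally growing cells from this design. At most, you would have 60 probe-enriched proteins from cells exposed to 15% DMSO. Make a stock of about 100 mM if solubility allows, giving 0.15% DMSO, or at least 30 mM, giving 0.5%. Match the vehicle, confirm that the cells remain viable and growing at 16 h, and report the candidate count from that experiment.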